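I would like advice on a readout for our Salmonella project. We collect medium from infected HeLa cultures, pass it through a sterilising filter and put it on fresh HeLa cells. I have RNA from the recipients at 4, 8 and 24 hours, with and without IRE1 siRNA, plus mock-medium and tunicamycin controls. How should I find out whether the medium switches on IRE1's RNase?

Most people would start with XBP1 splicing, and here you should too. That assay can miss active IRE1 in infected cells, where RTCB, the ligase that rejoins the cut transcript, can fall. Your filter leaves the recipients uninfected, so they should retain RTCB.

Measure spliced/total XBP1 and divide by the matching mock-medium value. A reproducible rise that IRE1 siRNA removes shows that the RNase is active. Results vary among laboratories, so confirm the response with separate batches of medium and check that your tunicamycin control splices.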